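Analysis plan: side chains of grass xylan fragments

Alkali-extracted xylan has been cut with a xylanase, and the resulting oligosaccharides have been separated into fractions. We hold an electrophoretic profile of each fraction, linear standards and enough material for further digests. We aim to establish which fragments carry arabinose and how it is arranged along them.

These fragments may carry side chains on consecutive xyloses. A single arabinose can withstand long digestion with ample GH62 arabinofuranosidase when the next xylose bears arabinose or glucuronic acid, although GH51 still removes it. Scoring with GH62 alone would therefore risk undercounting arabinose.

For every candidate structure, we will record each side chain's linkage, any capping sugar and the occupancy of both neighbouring xyloses. Separate aliquots will receive GH62, GH51 or buffer, with an isolated-arabinose substrate serving as the activity control.

Shifts will be scored against the buffer aliquot. Fragments moved by both enzymes will be provisionally classed as having isolated arabinose, and those moved only by GH51 as having crowded arabinose. Where neither acts, arabinose may be absent or capped, so we will try a cap-removing GH3 xylosidase, which crowding might also block. Debranched products will be matched to linear standards, and positions established by tandem mass spectrometry.

Because findings differ between laboratories, we will first check our enzymes on known isolated and adjacent substitutions.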